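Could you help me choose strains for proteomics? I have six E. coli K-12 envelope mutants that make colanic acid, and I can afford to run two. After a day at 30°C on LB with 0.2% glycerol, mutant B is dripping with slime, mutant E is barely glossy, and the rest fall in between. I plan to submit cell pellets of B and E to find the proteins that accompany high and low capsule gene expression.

Hold the submission, because your high and low labels could be backwards. Slime can mainly reflect shed polymer, so E could express the genes far more strongly while keeping its capsule anchored. The evidence for this is limited, and E is not necessarily higher, so measure all six.

1. Grow the mutants and parent in matching broth at 30°C, sampling exponential and stationary phases.
2. Spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. Cells with anchored capsule can stay suspended. If the liquid remains cloudy, extract RNA and protein from whole culture, treating all strains alike and asking your facility how to remove medium components.
3. Measure *wza* and *rprA* by RT-qPCR, normalizing to 16S rRNA and then to the parent.
4. Choose the highest and lowest *wza* expressers in the phase you will submit, using *rprA* as a second reading of Rcs activation.

Until then, the ranking is undetermined, and a routine pellet could omit the very cells you want to study.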